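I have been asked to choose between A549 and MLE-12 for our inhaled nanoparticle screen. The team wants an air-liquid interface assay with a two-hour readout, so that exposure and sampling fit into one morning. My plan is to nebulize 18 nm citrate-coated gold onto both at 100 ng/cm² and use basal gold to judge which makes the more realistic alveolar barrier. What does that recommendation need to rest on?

A quick comparison would make MLE-12 look like the more restrictive barrier, although both lines pass about 2% by 24 hours. Its early lag probably comes from its surface liquid, which can be about 70 µm deep against less than 10 µm on A549. My dose would start more dilute and farther from the cells. I cannot exclude slower uptake, however.

Growth conditions may influence depth, so I need our own values. I will pipette about ten spare inserts per line just before exposure and count each µL/cm² as 10 µm, treating anything under about 10 µm as a ceiling.

If the depths differ, I will top up the shallow line to match and compare two-hour passage with and without that liquid. A new lag would implicate depth, though I would still have to show that equal depths close the gap. No change would send me to the cells, secretions or coating.

Primary alveolar cells carry about 5–15 µm, so a thin layer is more realistic. I will recommend A549 if our measurements confirm that it has one.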